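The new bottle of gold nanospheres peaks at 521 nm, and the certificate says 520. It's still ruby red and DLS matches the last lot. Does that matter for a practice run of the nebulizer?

No, go ahead with the practice run. A 1 nm difference is within normal variation between spectrophotometers and scans, and the ruby colour and matching DLS both indicate a well-dispersed suspension. Significant aggregation would turn it purple or blue and broaden the peak towards longer wavelengths.

If you need to dilute it and the particles are citrate-stabilized, use ultrapure water, since PBS or full-strength saline can aggregate them. Rinse the nebulizer with water straight afterwards so that the gold doesn't dry inside.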